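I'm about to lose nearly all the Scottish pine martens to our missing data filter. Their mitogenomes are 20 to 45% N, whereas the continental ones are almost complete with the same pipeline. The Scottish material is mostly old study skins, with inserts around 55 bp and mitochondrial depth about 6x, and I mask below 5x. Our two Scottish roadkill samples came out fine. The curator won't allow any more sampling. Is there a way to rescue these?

Yes, most should be recoverable. At a mean of 6x, a 5x mask removes nearly 30% of sites by chance alone, and more with uneven coverage, so your threshold explains much of the missingness.

First, recover more reads. Trim adapters, merge overlapping pairs, keep reads of at least 30 bp, and map with bwa aln using -l 1024 -n 0.01 -o 2, which tolerates short, damaged fragments. Use a Scottish roadkill consensus as the reference, allow for the circular join, filter at MAPQ 25, and deduplicate using both ends of the merged reads. Check damage with mapDamage and rescale qualities or trim the affected two or three terminal bases.

Then call at 3x, with base quality of at least 20 and about 90% agreement. With even coverage that leaves only about 6% below the depth cutoff, though real skins will do somewhat worse. Inspect private C to T and G to A changes, and mask those supported only by read ends. To test the rule, shorten and downsample some good continental data to 55 bp and 6x, and compare the calls with their known sequences. That also reveals any pull towards the Scottish reference, although it doesn't mimic damage.

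If libraries or extracts remain, you can improve things without touching the skins. Sequence deeper if duplication is low (preseq will estimate the return), or use mitochondrial capture if the on-target fraction makes that too expensive. If the libraries are exhausted, make single-stranded ones from leftover extract.

Failing that, relax the sample filter. Likelihood trees cope well with Ns, and the poorest samples can be placed on a tree of complete sequences with EPA-ng or assigned by diagnostic SNPs. Haplotype networks and counts are more sensitive, so restrict those to sites called in all included animals.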